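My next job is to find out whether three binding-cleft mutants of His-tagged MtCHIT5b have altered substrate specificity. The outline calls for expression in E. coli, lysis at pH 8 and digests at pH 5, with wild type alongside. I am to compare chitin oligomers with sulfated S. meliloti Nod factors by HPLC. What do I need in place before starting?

My worry is that even wild type can look inactive on Nod factors under this outline while still hydrolysing oligomers. In a mutant, I could mistake that for altered specificity.

Would the acid be to blame, or handling, or just a slow enzyme? My best guess is that modest activity slips below detection under unfavourable conditions. Above all, then, I need each pellet split between the outlined purification and the one known to work for wild type, with both products assayed at both pH values.

For the second route, I will sonicate on ice in pH 7.5 buffer (50 mM sodium phosphate, 300 mM NaCl, 10 mM imidazole), allowing 8 mL with 1 mg/mL lysozyme for every 400 mL of culture. The protein goes onto 0.2 mL of nickel resin, gets a 16 mL wash with 20 mM imidazole, and comes off in 0.3 mL with 600 mM imidazole at pH 7.5. I must have one eluate volume of glycerol and 0.47 eluate volumes of 500 mM sodium acetate, pH 4.0, ready to add instantly, giving pH 7.0.

Does freshness matter? Possibly not, but it costs little, so I will assay that day and check any stored or dialysed aliquots before use.

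Every tube gets 0.25 µg/mL enzyme, 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA in 100 µL of either pH 5 acetate or 25 mM potassium phosphate, pH 7.0. Empty-vector and oligomer controls share the 12 hours at 37 °C. Dried n-butanol extracts, dissolved in 1.2 µL DMSO, then go onto C18 in 35% acetonitrile with 40 mM ammonium acetate, and mass spectrometry will confirm any lipodisaccharides.

Negative mutants get retested with more protein and other Nod factors, beside MtNFH1 as a known hydrolase. I will judge specificity only under conditions where wild type clearly cleaves.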